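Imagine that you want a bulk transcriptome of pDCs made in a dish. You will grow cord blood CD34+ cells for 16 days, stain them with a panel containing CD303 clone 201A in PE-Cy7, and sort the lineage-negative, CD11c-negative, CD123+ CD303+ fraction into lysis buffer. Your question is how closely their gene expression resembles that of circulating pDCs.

Block with both human IgG and TruStain FcX before the antibody goes in. Use 2.5 µL of each in a 50 µL volume, allow 15 minutes at room temperature, and don't wash before staining. Otherwise CD123-intermediate cells, whose CD303 signal is mostly nonspecific, will land in your collection tube, and you will read their RNA as pDC RNA.

Rehearse before sort day. Titrate the IgG, and run one sample unblocked, with your habitual block, with each reagent singly, and with the pair. You are looking for the intermediate cells to lose CD303 while the high cells keep it. The first gate to try is then CD123-high and still CD303-positive.

Is that guaranteed to give you exactly the pDCs? No. The block removes almost all the false signal, but the gate has yet to be validated, and it leaves behind a few TLR9-responsive cells and likely precursors. So when your rehearsal shows selective loss, treat those cells as CD303-negative, sort the blocked CD123-high CD303+ population, and state that definition with your data.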